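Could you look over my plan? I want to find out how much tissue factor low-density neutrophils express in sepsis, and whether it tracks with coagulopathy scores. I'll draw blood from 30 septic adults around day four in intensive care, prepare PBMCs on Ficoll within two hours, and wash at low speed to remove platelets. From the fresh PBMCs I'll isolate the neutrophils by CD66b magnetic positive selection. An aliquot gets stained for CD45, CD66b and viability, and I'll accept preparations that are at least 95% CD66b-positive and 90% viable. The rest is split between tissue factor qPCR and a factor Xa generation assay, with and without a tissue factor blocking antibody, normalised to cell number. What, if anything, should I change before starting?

Around day four of sepsis, the PBMC layer should hold plenty of low-density neutrophils. A long delay could activate ordinary neutrophils and shift them into that layer, but two hours is reasonable. The slow washes should remove most free platelets and plasma vesicles, and the blocking antibody separates tissue factor activity from other sources of Xa.

CD66b beads might stimulate the cells, though a brief, cold selection leaves little opportunity for new expression. Dying cells can enhance existing tissue factor activity, but at 90% viability I expect that to be secondary.

The 95% purity threshold troubles me more. For an abundant neutrophil product, going from 95% to 99.9% would change almost nothing. Tissue factor, however, is probably scarce in neutrophils, while activated monocytes in the same layer can make a great deal. If a monocyte carried a hundred times as much, 1% contamination would supply about half the signal, and 5% would supply over four fifths. Even 0.1% would contribute nearly a tenth. The threshold therefore sits where contaminants could dominate.

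Both assays would agree, and the antibody would block the activity, because monocyte tissue factor is real tissue factor. It could also rise with coagulopathy, producing exactly the correlation being sought. Normalising to cell number would not help, and the present stain cannot reliably identify monocytes, especially those stuck to neutrophils and counted as CD66b-positive.

I would change the isolation before recruiting, following the magnetic step with a gentle sort for live, single, CD66b-positive cells that excludes CD14-bright events while retaining CD14-dim neutrophils. As one check, I would count residual monocytes in each final preparation, aiming below 0.1%. As a second, I would sort each patient's monocytes from the flow-through and run them in both assays, crediting neutrophils only with signal clearly above what that carryover could explain. I cannot know that monocytes would dominate your preparations, but I am confident that the current acceptance rule cannot exclude it.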